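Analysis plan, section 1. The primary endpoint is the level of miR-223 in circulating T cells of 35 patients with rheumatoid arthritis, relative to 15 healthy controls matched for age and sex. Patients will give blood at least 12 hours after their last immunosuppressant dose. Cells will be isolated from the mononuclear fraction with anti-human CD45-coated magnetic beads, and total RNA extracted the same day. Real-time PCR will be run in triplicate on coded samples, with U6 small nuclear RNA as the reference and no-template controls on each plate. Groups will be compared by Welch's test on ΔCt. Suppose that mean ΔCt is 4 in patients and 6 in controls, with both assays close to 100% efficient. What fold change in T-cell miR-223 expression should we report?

The arithmetic gives a ΔΔCt of 4 − 6 = −2, or fourfold more miR-223 relative to U6 in patients. Assigning that to T cells depends on what the beads capture.

CD45 is present on all leukocytes, so these beads recover essentially the whole mononuclear fraction, including B cells, NK cells and monocytes. B cells contain little miR-223 and would mainly dilute the signal. Myeloid cells matter far more, because they express it at much higher levels than T cells. Monocytes, roughly 10–20% of mononuclear cells, would probably supply most of the signal, along with any low-density granulocytes, which can be increased in rheumatoid arthritis. Changes in the number or expression of these cells could produce the entire difference with no change in T cells, and U6 normalisation cannot correct for that.

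No T-cell fold change can therefore be reported. The result supports only fourfold higher miR-223 in CD45-positive cells of the mononuclear fraction. To retain the primary endpoint, the plan should specify anti-CD3 selection or negative T-cell isolation, with flow cytometry for CD3 purity and residual CD14-positive and CD15-positive cells.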